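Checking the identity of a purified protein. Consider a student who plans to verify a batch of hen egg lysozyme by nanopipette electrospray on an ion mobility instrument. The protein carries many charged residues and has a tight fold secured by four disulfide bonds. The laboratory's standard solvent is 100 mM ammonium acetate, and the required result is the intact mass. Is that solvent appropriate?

The choice depends on what holds the molecule together. A disordered chain with oppositely charged ends can give more extended ions as salt rises, probably because the ends attract each other less. Dilute buffer is the starting point when compact ions of such a chain are wanted. Lysozyme, by contrast, is stably folded and cross-linked, and an ordinary ammonium acetate concentration suits its mass measurement.

The student should therefore use the standard 100 mM solvent, deconvolute the charge series and compare the result with the expected mass, allowing for the four disulfides.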